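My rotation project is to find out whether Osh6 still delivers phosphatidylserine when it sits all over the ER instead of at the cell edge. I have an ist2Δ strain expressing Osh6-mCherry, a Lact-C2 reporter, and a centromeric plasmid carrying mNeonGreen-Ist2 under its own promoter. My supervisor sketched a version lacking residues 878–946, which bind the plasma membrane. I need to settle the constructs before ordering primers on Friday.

Clipping off that end is the standard move, but it can leave Ist2 mislocalized and apparently aggregated, even at native expression. Its disordered tail seems to need both ends attached. Prenylation rescues it, but would return Osh6 to the cortex. I'll instead try several grafts of residues 704–761 onto a reliable ER resident, facing the cytosol beyond a roughly 40-residue spacer. That design is untested, so I need to see a nuclear ring and Osh6 recruitment that a binding-site mutant loses. Labs' experiences differ, so I'll image the truncation alongside as a comparison.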